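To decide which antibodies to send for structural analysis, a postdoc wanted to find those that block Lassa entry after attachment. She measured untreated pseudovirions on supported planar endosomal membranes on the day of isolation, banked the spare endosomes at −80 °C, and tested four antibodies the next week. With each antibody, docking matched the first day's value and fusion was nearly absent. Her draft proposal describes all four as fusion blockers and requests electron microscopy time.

The proposal should wait, because every antibody was tested on previously frozen material and the only control was not. Freezing endosomes can by itself spoil the planar membrane, abolishing fusion while sparing attachment. An inert antibody could therefore give precisely this pattern.

An antibody-free run on a thawed portion, with a look at whether the surface is smooth, would help diagnose the problem. It cannot repair the stock. For the repeat, she needs newly isolated endosomes kept unfrozen at 4 °C and used inside a fortnight.

Each day should begin with a newly formed, smooth membrane and a buffer control that demonstrably fuses. She should divide fusion events by docked particles for each condition and report 1 − (antibody value / control value), pairing measurements by day and isolation. Pairing matters even with refrigeration, since about a fourth of the activity may fade over that period. The figure is too weakly established to apply as a correction.

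Only antibodies that still suppress fusion under these conditions, and do so with an independent isolation, justify the microscope request.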